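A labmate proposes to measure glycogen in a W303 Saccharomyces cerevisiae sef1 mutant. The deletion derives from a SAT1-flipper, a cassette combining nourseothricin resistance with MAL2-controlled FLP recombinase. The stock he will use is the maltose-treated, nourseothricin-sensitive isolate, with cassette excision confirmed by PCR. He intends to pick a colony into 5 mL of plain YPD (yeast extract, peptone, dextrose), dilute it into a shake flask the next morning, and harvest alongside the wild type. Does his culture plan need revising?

His plan is sound as written. The strain's history deserves a moment's thought, because W303 cells that still hold the MAL2-driven flipper at SEF1 grow poorly in nourseothricin broth despite growing on nourseothricin agar. At that stage of construction, one propagates them on YPD plates with 10 or 75 µg/mL drug, establishes their identity by PCR, and tests selective broth before counting on it. A weak liquid culture at that stage is no ground for throwing a clone away.

His isolate is past that stage. PCR shows that the cassette is gone, and his medium contains no nourseothricin. There is thus no marker to retain and no drug to withstand, so the difficulty cannot arise, whatever its mechanism. Moving him to selective plates would actually stop his cells, since they are now sensitive, and comparing broth with agar would answer nothing relevant to glycogen.

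He should start the ordinary overnight cultures, dilute them into plain YPD, and harvest mutant and wild type at the same growth phase.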